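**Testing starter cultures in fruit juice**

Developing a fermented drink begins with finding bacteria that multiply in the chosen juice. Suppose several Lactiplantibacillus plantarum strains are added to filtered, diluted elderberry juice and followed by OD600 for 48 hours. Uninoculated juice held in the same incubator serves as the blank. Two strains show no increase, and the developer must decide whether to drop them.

An unchanged reading can conceal growth if cells remove color while adding turbidity. Clostridium thermocellum, wild type or tolerant, can fade poplar hydrolysate until it reads below a co-incubated sterile blank. Whether these starters do likewise in juice needs checking.

At inoculation and each later sampling, measure the mixed culture against water, centrifuge it, and measure its supernatant at equal dilution and path length. Subtract the latter value from the former. Growth appears as a difference that increases beyond replicate noise. Verify flat results with cell counts before dropping either strain.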